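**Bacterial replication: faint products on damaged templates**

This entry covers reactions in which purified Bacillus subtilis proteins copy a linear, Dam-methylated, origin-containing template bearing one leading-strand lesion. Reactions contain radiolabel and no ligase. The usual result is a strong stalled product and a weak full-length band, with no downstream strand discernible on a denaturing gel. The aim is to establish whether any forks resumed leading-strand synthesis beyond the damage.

Stagger three different restriction sites from about 20 to 85 nucleotides past the lesion, and identify uncut molecules by their nascent strands.

1. Leave several kilobases downstream, so daughters unwound without restart separate from full-length DNA.
2. Cut near the origin to standardise strand lengths, then electroelute the full-length band.
3. Digest with DpnI plus the nearest one, two or three enzymes. Lagging-strand daughters can survive the nearest cut, while restart gaps can protect all three sites.
4. Run native and then denaturing dimensions. Expect a stalled strand (origin cut to lesion) and a restart strand (lesion to end, minus the gap), designed to differ in length. Okazaki fragments mark contaminants, which a distant cut cannot expose because they are duplex there too.
5. Use the shortest window that removes Okazaki fragments and keeps both strands. Shorter gaps are lost, making recovery a lower bound.
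6. Require both strands to disappear without the lesion and without DnaA, to exclude background labelling.

These distances rest on qualitative yeast evidence, so recalibrate them if your primase restarts closer.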